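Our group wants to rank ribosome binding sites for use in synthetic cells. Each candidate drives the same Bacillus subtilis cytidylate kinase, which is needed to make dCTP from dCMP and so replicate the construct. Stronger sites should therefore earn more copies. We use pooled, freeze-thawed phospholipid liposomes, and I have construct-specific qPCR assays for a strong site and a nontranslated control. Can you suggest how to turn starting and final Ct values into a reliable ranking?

Copy numbers from pooled liposomes reflect all the nucleotide a template could use, including any made next door. Phosphate charges do not ensure containment, so weak sites can look productive even when every construct occupies its own compartment.

Before ranking anything, replace 30 mol% of your lipid with cholesterol, preserving the ratios among the phospholipids. This makes the bilayer less permeable. Then measure how much sharing remains. Package the strong and nontranslated constructs in different tubes, finish freeze-thawing, and only then combine equal portions. Incubate unmixed portions too, adding DNase to every outer solution.

Convert the readings to fold gain with A = E^(Ct_start − Ct_end), where E is 2 for perfect doubling. If the nontranslated construct gains more in the pool than alone, neighbors are supplying it and your ranking will be compressed.

Repeat with and without cholesterol, favoring the largest pooled A_strong/A_nontranslated that leaves adequate DNA to recover. The separation might roughly double, but evidence is narrow and the best percentage is unknown. If substantial sharing persists, dilute the suspension and retest.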